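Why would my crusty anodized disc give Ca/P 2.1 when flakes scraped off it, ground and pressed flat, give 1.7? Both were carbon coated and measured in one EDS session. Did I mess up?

Probably not. Rough anodized coatings can read this much higher face-on, and 1.7 is the more trustworthy figure for the crust as a whole.

The cause is uncertain, but EDS software assumes a flat, uniform surface. On a crust, X-rays often leave through extra material, and the softer phosphorus X-rays are absorbed more than those of calcium, which can push Ca/P up. Grinding and pressing removes most of that effect.

There may also be a real difference in what you sampled. Scraping favors the loose outer deposit, whereas the beam on the disc can reach the anodic oxide under thin patches, which may hold calcium and phosphorus in different proportions. Grinding also averages out any calcium-rich skin.

To tell these apart, measure one patch, rotate the stage 180 degrees and measure it again. A substantial shift points to geometry. If the ratio holds steady but is higher wherever the titanium signal is stronger, suspect the underlying oxide. If the layers matter to you, run at least three line scans across a resin-embedded, polished cross section and average the outermost 2 µm, excluding resin, voids and inner oxide. Do this when ranking recipes too, since the face-on offset varies between coatings.

For reporting, average five to ten areas on the pressed flakes, ideally beside a hydroxyapatite reference, and state the preparation. Give face-on values alongside any from sections, since wet polishing may remove soluble calcium salts. Use the intact disc for pictures. Before calling the crust hydroxyapatite, run diffraction or Raman on leftover powder, since a mixture can also give 1.7.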